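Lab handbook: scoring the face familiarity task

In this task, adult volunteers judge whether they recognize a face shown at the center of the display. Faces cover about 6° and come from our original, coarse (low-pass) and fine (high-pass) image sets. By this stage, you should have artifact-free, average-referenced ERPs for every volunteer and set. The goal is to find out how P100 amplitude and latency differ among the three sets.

Newcomers usually average all sets together, see a positive wave at O1, Oz and O2, and score there. That wave can mask a negative high-pass response at all three sites.

1. **Default to PO7 and PO8 for every set.** Adding reversed channels would cancel part of the high-pass P100 alone.
2. **Plot each set by itself at all five sites, and map the scalp near 100 ms.** Evidence across labs is uneven, so each dataset needs checking.
3. **Keep only channels where every set peaks positively.** Choosing by effect size would bias the test.
4. **Apply one window, widening 60 to 140 ms until each peak has a margin.** Depending on the lab, high-pass peaks come earlier or later, and run larger or smaller, so expect no ranking.
5. **Log the highest local maximum's amplitude and latency per volunteer, set and channel.** A simple maximum may just be the window's endpoint.
6. **Review every pick.** Anything after the N170 (P7/P8, 130 to 200 ms) is a different wave, and a missing peak may signal reversal.
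7. **Model set and hemisphere as repeated factors.** Each volunteer contributes to every cell.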